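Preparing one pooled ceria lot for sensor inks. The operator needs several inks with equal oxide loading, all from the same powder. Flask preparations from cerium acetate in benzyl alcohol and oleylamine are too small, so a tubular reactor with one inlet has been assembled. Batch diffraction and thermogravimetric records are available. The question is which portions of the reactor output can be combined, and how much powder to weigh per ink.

Check the inlet first. An unsegmented reaction stream clogs when heated, so it will not supply steady fractions for pooling.

Correct this by supplying water as a carrier and permitting it to boil. Do not cut back the water or pressurize the line to calm the bubbling. Steam is believed to clear the bore by pushing the reacting droplets ahead.

Set the water to 1.5 mL/min and the precursor (0.05 M, in 7:3 alcohol to amine by volume) to 2 mL/min, merging them before any heating. Use successive 3 m lengths of 1 mm bore fluoropolymer for 120 °C, 180 °C and cooling. Pressure swings are uncharacterized, so restrain the outlet in a vented receiver behind a hood shield.

Collect at fixed intervals and wash the yellow particles from each lower layer with ethanol and cyclohexane. Pool fractions whose masses and diffraction widths agree. Peaks narrower than the batch reference are normal because flow crystals grow larger.

Finally, measure the pool's oxide fraction by thermogravimetry, expecting around 0.8. Divide each ink's required oxide mass by that fraction.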